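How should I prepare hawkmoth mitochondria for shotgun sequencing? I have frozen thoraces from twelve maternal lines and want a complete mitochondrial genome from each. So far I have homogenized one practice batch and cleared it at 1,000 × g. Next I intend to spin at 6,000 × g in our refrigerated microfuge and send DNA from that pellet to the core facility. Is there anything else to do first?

**Best answer:** Keep the liquid above that pellet. In moth thorax, plenty of nuclear DNA stays suspended at 1,000 × g and comes down at 6,000 × g. Expect your intended pellet to be no richer in mitochondrial DNA than whole tissue, and possibly poorer.

Dounce three thoraces per line in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, and reserve a little. Spin at 1,000, 6,000 and 13,000 × g, each for 10 minutes at 4 °C, always carrying the supernatant forward. Extract the last pellet. Skipping the middle spin would probably put the nuclear material there too.

These forces rest on one species, so first split some cleared homogenate and try 2,000, 4,000, 6,000 and 8,000 × g for the middle spin. Assay both pellets and the reserve by qPCR for a mitochondrial gene and a single-copy nuclear gene. With ΔCt = Ct(nuclear) − Ct(mitochondrial), enrichment is 2^(ΔCt of pellet − ΔCt of homogenate). Choose the force giving the richest final pellet with enough DNA for a library.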